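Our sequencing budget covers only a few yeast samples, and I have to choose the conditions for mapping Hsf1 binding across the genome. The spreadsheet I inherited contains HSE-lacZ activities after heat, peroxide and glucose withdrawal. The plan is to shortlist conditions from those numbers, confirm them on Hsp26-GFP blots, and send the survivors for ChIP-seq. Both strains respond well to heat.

That filter could leave me sequencing only heat. HSE-lacZ can catch peroxide and barely show starvation, while tagged Hsp26 and Btn2 can do the reverse, so requiring agreement could eliminate both. I will set up both types in our background, vary dose and time for every stress, and divide treated signals by matched mock signals. Reproducible induction of any reporter earns a place on the shortlist, pending a control with that promoter's heat shock elements mutated. Reports from other labs are mixed, so my pilot must establish which reporter sees what.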